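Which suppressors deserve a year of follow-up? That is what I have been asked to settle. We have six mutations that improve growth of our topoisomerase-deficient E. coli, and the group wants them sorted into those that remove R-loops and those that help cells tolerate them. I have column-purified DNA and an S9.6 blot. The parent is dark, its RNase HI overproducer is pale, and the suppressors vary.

I cannot sort them yet. A pale suppressor might simply contain less double-stranded RNA, which escapes RNase A and binds S9.6. Overproducing RNase HI can lower that RNA too, so our control settles nothing.

I will treat two equal portions of every preparation with RNase III, including RNase H in one, and blot again. Each strain's hybrid score is its RNase III spot minus its double-digest spot, which should be nearly blank. Scores well below the parent's suggest fewer hybrids, while similar scores make a suppressor a candidate for tolerance.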